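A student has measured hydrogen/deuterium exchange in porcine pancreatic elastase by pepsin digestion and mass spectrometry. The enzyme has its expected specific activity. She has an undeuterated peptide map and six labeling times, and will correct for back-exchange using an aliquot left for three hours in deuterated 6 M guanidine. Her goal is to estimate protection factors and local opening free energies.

Each peptide's correction requires that peptide to survive in the fully deuterated control.

**Why might some disappear?** Even in guanidine, elastase that is still active may cut unfolded neighbors, removing peptides containing its target residues and leaving their protection factors unreliable.

**What should she prepare?** She needs two controls, one saturated with active-site inhibitor before denaturation and one without. Evidence is limited to one other enzyme, so she should check whether inhibition rescues peptides.

**Which control supplies each correction?** The inhibited one covers vulnerable peptides. The uninhibited one covers the catalytic peptide, if it survives, because covalent inhibition can hide it.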